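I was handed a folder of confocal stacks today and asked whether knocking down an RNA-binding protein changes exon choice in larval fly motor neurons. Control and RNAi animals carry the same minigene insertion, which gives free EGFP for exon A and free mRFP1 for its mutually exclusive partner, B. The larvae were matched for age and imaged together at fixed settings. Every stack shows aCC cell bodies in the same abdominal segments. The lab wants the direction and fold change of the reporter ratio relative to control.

All of these measurements come from the soma of the same identified neuron. Location would worry me if one group had been imaged at the neuromuscular junction, because terminals can show a stronger bias toward the dominant exon even when the fluorophores diffuse freely. I would then need matching compartments, and a color-swapped construct to see whether any shift followed the exon. Here the compartments already match, so that shift cannot masquerade as a knockdown effect.

Nor am I being asked for a molar ratio. Red and green are detected with different efficiencies, but with one construct, one cell type and fixed settings, that factor should multiply both groups equally and cancel in the fold change. The ordinary comparison will do.

1. I will hide the genotype labels and outline each soma by one rule, excluding saturated pixels, red aggregates and cells that overlap a bright neighbor.
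2. I will subtract local background from each channel and confirm that the dimmer signal stands clearly above it.
3. I will calculate log2(red/green) for each cell and average those values within each larva, since the animal is my replicate.
4. After restoring the labels, I will compare the groups with a two-sided Welch's t-test, provided the larval values look roughly normal.
5. I will subtract the control mean from the knockdown mean and raise 2 to that difference to obtain the fold change, converting the confidence limits in the same way.

A fold change above one will mean that the knockdown moves the reporter toward B, and a value below one will mean that it moves toward A. I will describe this as a relative change in reporter output in aCC somata, since native isoform percentages would require endogenous RNA measurements. The stacks I have are enough, so I can start outlining cells this afternoon.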